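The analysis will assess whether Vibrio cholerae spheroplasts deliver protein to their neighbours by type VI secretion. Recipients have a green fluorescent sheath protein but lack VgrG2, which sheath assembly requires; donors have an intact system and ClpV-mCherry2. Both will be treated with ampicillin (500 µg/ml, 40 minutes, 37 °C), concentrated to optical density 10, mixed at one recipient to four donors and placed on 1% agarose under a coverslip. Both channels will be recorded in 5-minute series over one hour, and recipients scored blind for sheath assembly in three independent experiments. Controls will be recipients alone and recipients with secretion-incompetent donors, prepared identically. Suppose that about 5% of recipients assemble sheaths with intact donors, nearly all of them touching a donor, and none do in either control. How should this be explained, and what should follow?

This kind of complementation assay was established with walled, rod-shaped cells. It relies on close contact, an envelope that anchors a working secretion apparatus, separate cytoplasms, and recipients able to reuse delivered protein. Ampicillin spheroplasts lose much of their peptidoglycan but retain both membranes, and dense packing under a coverslip supplies contact. The appearance of sheaths shows that the recipients remain capable of assembly.

The property most open to question is cytoplasmic separation, since wall-deficient cells might fuse and share VgrG2 without secretion. Fusion would have to affect about one recipient in twenty to explain the result. That would require both outer and inner membranes to merge, which is unlikely without a fusogenic treatment. Moreover, secretion-incompetent donors undergo the same treatment and packing and, provided they still make VgrG2, should rescue equally well by fusion, yet they rescue none. Fusion would also carry ClpV-mCherry2 into green cells, which the existing images can reveal.

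Uptake of VgrG2 from lysed donors is similarly unconvincing, because a large protein would have to cross two membranes, and control donors should lyse too. Contact alone is weak evidence at this density, where most recipients touch a donor, so the controls carry most of the argument. The low frequency is reasonable, since a shot must hit a neighbour and deposit usable protein in its cytoplasm, while only a few VgrG2 molecules are needed to start a sheath.

The best explanation is that donor spheroplasts deliver VgrG2 by type VI secretion and that recipients reuse it to assemble their own sheaths. The system therefore remains functional without an intact wall. The 5% figure should be reported as the frequency of observed rescue, which probably underestimates delivery. Useful next steps are to confirm that rescued cells lack diffuse red fluorescence and to compare the frequency with that in untreated rods.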